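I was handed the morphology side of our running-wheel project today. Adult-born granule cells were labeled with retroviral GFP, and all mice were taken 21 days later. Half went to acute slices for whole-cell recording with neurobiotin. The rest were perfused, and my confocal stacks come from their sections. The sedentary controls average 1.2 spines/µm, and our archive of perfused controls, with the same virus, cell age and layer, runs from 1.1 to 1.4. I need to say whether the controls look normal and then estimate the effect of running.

The neurobiotin makes me check which cells I am actually counting. Young granule cells that are patched, filled and then fixed in acute slices can show little more than half the density seen after perfusion, even when they are very bright. For images of those cells, our archive would be the wrong direct benchmark.

My stacks, though, come from the perfused mice. Those neurons never sat in a living slice or met a patch pipette, and neither did the archived ones. I can compare the numbers as they stand, and 1.2 is an ordinary control value. Rescaling it would only introduce an error.

So I'll do the routine analysis. I'll have the files coded, confirm that GFP brightness is comparable in runners and controls, and count the same layer with the same criteria. Then I'll divide spine counts by dendritic length, average the cells within each mouse, and compare groups with the mouse as the unit. I'll report the difference and the ratio with confidence intervals, stating that the tissue was perfusion-fixed.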